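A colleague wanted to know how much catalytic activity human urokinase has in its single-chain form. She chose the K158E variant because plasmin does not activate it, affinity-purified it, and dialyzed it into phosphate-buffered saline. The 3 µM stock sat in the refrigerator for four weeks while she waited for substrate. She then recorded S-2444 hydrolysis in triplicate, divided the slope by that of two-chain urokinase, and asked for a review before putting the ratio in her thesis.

This ratio cannot yet be called intrinsic activity. K158E resists plasmin, but urokinase itself appears to cut after Glu158 and generate ordinary active enzyme. A month of refrigeration can activate a percent or two, overwhelming a zymogen signal of a few tenths of a percent or less.

She should make a new batch and add 10 mM benzamidine directly after dialysis. On each assay day, she should concentrate one inhibited aliquot, exchange it into inhibitor-free buffer by size exclusion, measure immediately beside a blank and a two-chain standard, and discard the remainder. The exchange matters because lingering benzamidine lowers the rate. It does not remove two-chain enzyme, so each session also needs reducing and nonreducing gels. Bands near 36 and 24 kDa on reduction reveal activation.

Evidence for activation of this mutant is limited, and month-long protection by benzamidine is unproven. She should therefore follow her ratio from the day of purification and replace the batch if it climbs beyond replicate error, however clean the gels look. If fresh protein matches the blank, her thesis should give an upper limit.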